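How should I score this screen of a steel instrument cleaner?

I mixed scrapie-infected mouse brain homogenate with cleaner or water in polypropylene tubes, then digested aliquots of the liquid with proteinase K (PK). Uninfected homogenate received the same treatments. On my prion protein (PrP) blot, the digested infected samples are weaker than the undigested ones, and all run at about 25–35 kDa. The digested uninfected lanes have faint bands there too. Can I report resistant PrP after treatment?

Repeat the digestion, and require the usual shifted core before reporting resistant PrP. Weaker bands at unchanged positions can indicate resistance when PrP has been dried onto steel and digested while still bound, provided matched uninfected carriers clear. Your cleaner is intended for steel, but your samples were digested as liquids in plastic tubes. The conventional criterion applies, so PK should destroy normal PrP and trim disease-associated PrP by about 6–8 kDa. Your unshifted bands and leftover uninfected signal point to incomplete digestion.

1. Prepare infected and uninfected homogenates at the same total protein concentration, and expose each to cleaner or water.
2. Neutralize or dilute the cleaner so that it does not interfere with PK, and process the water controls equivalently. Cleaner carryover cannot be the whole explanation here, because your water controls failed too.
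3. Split every sample into portions with and without fresh PK. A starting condition is 25 µg/mL for 30 minutes at 37°C. Titrate upward if uninfected samples retain signal.
4. Add reducing sample buffer, heat at 95°C for 10 minutes and load equal tissue equivalents. Continue to treat the samples as infectious.
5. Probe with an antibody against the PrP core, since trimming removes the N-terminal region.
6. Accept the run when all undigested controls show PrP, the digested uninfected lanes are blank, and the digested, water-treated infected sample has moved to roughly 19–30 kDa.
7. Compare the shifted core in the cleaner-treated sample with that in the water control. A surviving core means that resistant PrP remains. If full-length bands linger only in samples containing cleaner, including the uninfected one, suspect inhibition of the enzyme.

Should the treated lane come out blank, report that resistant PrP was below the blot's detection limit in suspension. Loss of infectivity requires a bioassay, and performance on instruments requires a separate carrier test.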